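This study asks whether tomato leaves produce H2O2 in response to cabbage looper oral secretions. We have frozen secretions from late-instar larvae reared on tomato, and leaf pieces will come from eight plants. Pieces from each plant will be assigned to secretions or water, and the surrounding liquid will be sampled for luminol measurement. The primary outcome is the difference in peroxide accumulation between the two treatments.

A negative result will be interpretable only if peroxide remains detectable in the treatment solution. Crude *Mythimna loreyi* secretions reduce luminol output enough to hide a rice burst, even at 1:500. The inhibitor is unidentified and the evidence covers only that pairing, so we will check our own material.

We will dialyze clarified, unheated secretions against cold water at a 3.5 kDa cut-off and save the retained fraction. Heating is unlikely to eliminate a small inhibitor, while dilution would also reduce elicitation.

Tissue-free tubes of water, crude secretions and retained fraction will be read at working strength after five minutes, with and without 2 µM H2O2. Recovery equals the signal added by the spike in the sample divided by that added in water. Recovery well under one after dialysis will prompt further dialysis and standards made in the same preparation.

Rested pieces will then receive the fraction at 1:100, corrected for swelling. We will compare calibrated, baseline-subtracted concentrations with paired controls at one, three and five hours. Conclusions will be restricted to high-molecular-weight components.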